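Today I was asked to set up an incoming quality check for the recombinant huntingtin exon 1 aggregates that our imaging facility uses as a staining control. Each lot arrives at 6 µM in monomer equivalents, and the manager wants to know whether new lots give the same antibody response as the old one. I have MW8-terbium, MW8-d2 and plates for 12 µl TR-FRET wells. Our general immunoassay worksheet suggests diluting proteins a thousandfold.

That dilution gives me 6 nM at most, so good and bad lots would probably both look blank. MW8/MW8 TR-FRET needs roughly 40 nM and covers only about two logs. I could expect picomolar sensitivity only from the washed electrochemiluminescence version.

I will aim for 500 nM instead, diluting sixfold and mixing 6 µl with 6 µl containing 2 ng MW8-terbium and 20 ng MW8-d2. The floor is not well established across preparations, so I will first titrate the old lot twofold and check that my chosen concentration sits high in the proportional region.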